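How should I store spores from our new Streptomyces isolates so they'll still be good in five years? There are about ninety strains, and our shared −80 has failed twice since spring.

I'd keep 20% glycerol spore stocks in two independent freezers, plus a dried set that needs no power. Streptomyces spores tolerate drying well, and usually survive an occasional thaw, so your existing stocks are probably recoverable.

Grow each strain from a single colony on soya flour mannitol or oatmeal agar at 28 to 30°C until powdery, usually 7 to 14 days. Rub the spores into about 5 mL of sterile water, vortex, filter through cotton wool, spin down and resuspend in 1 to 2 mL of 20% glycerol. Make them visibly dense and split them among screw-cap tubes: a master for the −80, a backup in another building, and a working tube for the −20. A −20 often keeps spores for years, provided it isn't frost-free.

For the dried set, freeze-drying in 10% skimmed milk and sealing under vacuum is best if you can borrow the equipment. Otherwise, half fill glass vials with indicator-free silica gel, sterilise at 180°C for two hours, and chill on ice, because the gel heats when wetted. Add about 0.5 mL of spores in 5% skimmed milk per 4 g of gel, dry for a week in a desiccator, then seal and keep at 4°C with desiccant. To revive a strain, sprinkle a few grains on agar. Survival varies among isolates, so treat these as insurance.

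Poor sporulators need different handling. Freeze young broth-grown mycelium in 20% glycerol and give it your most reliable freezer or liquid nitrogen, since it copes less well with thawing.

Work in batches of about fifteen, and check every preparation for growth and purity before discarding plates. Retest the same ten strains yearly and after any failure, remaking stocks if counts fall tenfold. Always return to the master, because repeated subculturing can cost you metabolite production. It's also worth fitting an alarm that phones someone, and depositing irreplaceable strains in a culture collection.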